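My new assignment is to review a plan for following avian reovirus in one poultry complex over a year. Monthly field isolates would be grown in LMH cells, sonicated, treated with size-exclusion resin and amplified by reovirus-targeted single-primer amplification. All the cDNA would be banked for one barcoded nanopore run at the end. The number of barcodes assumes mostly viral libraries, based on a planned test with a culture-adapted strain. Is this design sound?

It isn't sound yet. Field isolates prepared this way can give only a few percent viral reads, because chicken nucleic acid persists through the resin. That material would be in my libraries before they reached any sequencer. Banking cDNA also means I'd find out a year after the point where I should have removed it. A good test run wouldn't reassure me, since a culture-adapted strain can do far better, though only S1133 is known to.

I'll write host rRNA depletion into every month's preparation:

1. I'll clarify 350 µL of lysate and extract RNA after two 45-minute treatments, each with 100 µL of 50% Capto Core 700 slurry.
2. To 12 µL of RNA, I'll add 2 µL of hybridization buffer and 1 µL of 10 µM DNA probes for chicken ribosomal and mitochondrial RNA.
3. I'll run 95 °C for 2 minutes, ramp down at 0.1 °C per second, and hold at 22 °C for 5 minutes.
4. I'll treat 5 µL with 2 µL of RNase H in 10 µL total, then with 2.5 µL of DNase I in 40 µL total, allowing 30 minutes at 37 °C for each.
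5. I'll purify with 2.2X beads before reverse transcription and amplification. Part of the gain may come from this or the DNase, so neither is optional.

That adds about USD 2 per sample and two hours per batch. It can make over half the reads viral, but I need to measure the yield on our instrument, especially for isolates that aren't plaque-purified.

I'll pilot the first month's isolates, trying 200× mean depth, or about 4.7 million viral bases each, in the hope of 30× on every segment. Host-filtered de novo assemblies must contain all ten segments and total about 23.5 kb. I'll approve the design once it includes depletion and takes its barcode count from that pilot.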